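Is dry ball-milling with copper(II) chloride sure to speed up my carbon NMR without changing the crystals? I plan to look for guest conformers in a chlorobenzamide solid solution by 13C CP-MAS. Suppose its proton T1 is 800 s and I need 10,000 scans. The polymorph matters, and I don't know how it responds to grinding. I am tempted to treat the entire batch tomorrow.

No. Untreated, your experiment would take four months, and this treatment can shorten T1 about a thousandfold. However, the thin evidence concerns benzamide:nicotinamide in a form that grinding favours. Yours might gain less or convert.

Dry-mill two spare portions for 30 minutes at 30 Hz, one with 1.6 mol% anhydrous CuCl2 and one without, since milling alone may suffice. Check their T1 values, linewidths and powder patterns against the original. If the structure changes, mill more gently. Adopt a treatment only if it gives fast relaxation while preserving form and resolution, omitting copper where possible.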